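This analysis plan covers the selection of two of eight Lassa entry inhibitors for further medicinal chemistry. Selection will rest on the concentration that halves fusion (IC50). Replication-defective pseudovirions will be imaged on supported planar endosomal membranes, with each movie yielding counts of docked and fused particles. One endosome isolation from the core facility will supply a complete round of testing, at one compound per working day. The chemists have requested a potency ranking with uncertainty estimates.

**Material requirements.** The core will be instructed before the isolation to hold the endosomes at 4 °C and never freeze them. Routine banking at −80 °C can produce misshapen membranes on which docking is normal but fusion fails. Every compound could then appear potent, and the preparation would be unrecoverable. Membranes will be formed as needed, and each round will finish within 14 days.

**Session acceptance.** Fusion efficiency is E = fused particles / docked particles. Membrane smoothness and vehicle E will be recorded on fresh material and at every session. Docking alone never qualifies a session. A collapse in vehicle fusion will halt testing while staff inspect the membrane and review its storage history for freezing.

**Particle numbers.** The docked count per condition will equal the target number of control fusion events divided by the current vehicle E. We will budget for losing about a quarter of fusion permissiveness over two weeks, which calls for about a third more particles. Substantially greater losses will trigger a new isolation.

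**Potency.** At each concentration, inhibition will be 1 − (E treated / E vehicle), with both values taken from the same day and preparation. Normalizing to the initial baseline would flatter compounds tested last and could advance the wrong pair. No fixed correction or linear aging model will be applied. Concentration-response fits will give an IC50 for each compound. Rounds will be repeated on independent isolations in a different order, and compounds will be ranked by mean log IC50, with confidence intervals across isolations.

**Limitations.** The storage guidance rests on limited evidence and may not transfer to other cell sources, so the daily controls will govern acceptance. It does not cover keeping finished membranes. Any proposal to freeze, even with a cryoprotectant, must first pass a small comparison of appearance and fusion against unfrozen endosomes from the same batch.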